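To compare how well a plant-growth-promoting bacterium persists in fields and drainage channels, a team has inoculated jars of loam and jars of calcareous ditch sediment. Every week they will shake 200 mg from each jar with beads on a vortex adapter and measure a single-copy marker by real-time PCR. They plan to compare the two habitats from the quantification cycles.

A sample with N cells and extraction recovery R delivers template proportional to NR. With perfect doubling,

Cq = constant − log₂N − log₂R.

A tenfold recovery difference thus shifts Cq by 3.3 cycles, exactly like a tenfold population difference. A purified DNA standard curve cannot distinguish them.

R depends on what accompanies the beads. Solids bring attached cells, but even a routine load may lose more DNA than those cells hold. Recombining solids with separated cells tends to pay in soil, compost and sludge, while in sediment R can drop beneath 0.01.

Because this does not hold in every laboratory, estimate R for both materials. Add 10^7 whole cells to uninoculated replicates and wait 15 minutes. Wash in phosphate buffer, spin out particles (500×g, 10 minutes), and harvest cells from the supernatant (10,000×g, 30 minutes), both at 4 °C. Using constant buffers, lyse cells, particles and their combination. After checking inhibition by dilution, calculate R = copies recovered ÷ copies added.

Where R(combined) < R(cells), keep particles out. Recheck with aged jars, whose cells may adhere more firmly.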